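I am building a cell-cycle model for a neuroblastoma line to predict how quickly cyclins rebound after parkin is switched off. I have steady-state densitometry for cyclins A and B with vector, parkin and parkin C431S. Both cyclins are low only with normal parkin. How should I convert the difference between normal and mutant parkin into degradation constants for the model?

Hold off on that conversion, because parkin may belong in your synthesis terms. It represses transcription as well as ubiquitinating proteins, and C431S can disrupt both jobs. Assigning the entire difference to decay could give you a degradation term that does not exist. Establish the model's structure by relocating the intact enzyme.

1. Build wild-type parkin bearing an N-terminal nuclear export signal (NES). Your comparison lines are empty vector (EV) and ordinary wild type (WT).

2. Quantify its nuclear share as nuclear/(nuclear + cytoplasmic), using both images and cell fractions. Look for a substantial decline, as exclusion is seldom complete.

3. Adjust WT dosage until parkin levels agree. The fusion can be far less abundant, which would masquerade as lost function. The tag may also affect catalysis, so continued lowering of either cyclin is a useful activity control.

4. For each cyclin, use loading-corrected intensities to obtain R = (EV − NES)/(EV − WT). Values close to zero point toward a synthesis term. Values close to or exceeding one point toward a cytoplasmic decay term. Middling values may mean both terms or residual nuclear parkin.

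5. Run qPCR on every line. Repression present with WT and absent with NES verifies the separation. A cyclin showing that pattern whose protein stays low with NES probably needs both terms.

6. Support each synthesis term with promoter occupancy and a binding-site deletion reporter. Support each decay term with co-immunoprecipitation and then a half-life measurement. For first-order decay, use k = ln(2)/half-life, comparing WT with EV.

Never use R to apportion the rates, since extra cytoplasmic parkin may degrade more than WT does. Also measure half-life when R is zero, because nuclear degradation defeats this test. The approach rests on little evidence so far and needs these checks in your line.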